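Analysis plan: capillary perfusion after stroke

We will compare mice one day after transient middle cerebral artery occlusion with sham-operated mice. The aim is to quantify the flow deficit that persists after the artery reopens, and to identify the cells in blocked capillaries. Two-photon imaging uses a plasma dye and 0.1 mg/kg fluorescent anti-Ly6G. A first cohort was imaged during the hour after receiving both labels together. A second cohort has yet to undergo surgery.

The primary outcome will be flow recorded before any antibody is given. In amyloid mice, even this non-depleting dose can raise cerebral flow without a detectable rise in wild-types, probably because it weakens neutrophil adhesion. If it also frees capillaries after stroke, the injured mice will gain more than the shams, which have few stalls. Equal dosing would then yield too small a deficit, however narrow its confidence interval.

The low-dose evidence covers only one amyloid model, and results from other labs are mixed. We therefore treat an effect in stroke as plausible and will test it.

1. **Measure the untreated deficit.** In the second cohort, we will inject plasma dye alone and record resting flow. Using one mean per mouse, we will report 1 − (stroke mean/sham mean).
2. **Count baseline stalls.** A blinded observer will score stationary shadows in the labelled plasma.
3. **Identify cells last.** Anti-Ly6G will follow the baseline recordings. Subsequent stall counts and durations will be flagged as possibly too low. Neutrophils that remain lodged do not show that none were released.
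4. **Measure the antibody's effect.** Within both surgical groups, mice will be randomised to anti-Ly6G or isotype for that final injection. We will follow the same vessels for an hour and test the surgery-by-treatment interaction on the change in flow. The fractional rises, adjusted for drift in the isotype animals, will be a for stroke and w for sham.
5. **Reassess the first cohort.** With age, dose and time since surgery matched, its observed fractional deficit d gives an untreated deficit of approximately 1 − (1 − d)(1 + w)/(1 + a). We will resample mice to propagate uncertainty in all three terms, then check the estimate against step 1.
6. **Report plainly if calibration fails.** The first cohort's result will be described as the deficit after anti-Ly6G, which may underestimate the untreated deficit. We will not import a factor from amyloid work.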